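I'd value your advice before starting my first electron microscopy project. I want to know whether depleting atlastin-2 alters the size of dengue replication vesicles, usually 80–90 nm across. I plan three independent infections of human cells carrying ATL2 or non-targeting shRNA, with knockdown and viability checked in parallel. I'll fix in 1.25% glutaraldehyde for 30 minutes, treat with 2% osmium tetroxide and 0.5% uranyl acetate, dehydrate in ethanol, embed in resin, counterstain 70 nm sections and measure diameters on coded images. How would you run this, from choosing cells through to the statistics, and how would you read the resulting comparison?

My first thought is that 70 nm sections will often miss a vesicle's equator. For ideal spheres, I estimate roughly that 85 nm vesicles would average 75 nm, and 100 nm vesicles about 87 nm. Sectioning therefore slightly compresses a real difference, but shouldn't create one between identical populations cut alike. I also wonder about dehydration shrinkage, but it would have to differ between groups, which is unlikely with parallel processing.

I'd choose Huh7 cells, where dengue vesicles are readily recognised, and fix both groups at one time point, around 48 hours, alongside uninfected controls. I'd confirm knockdown, viability and infected fraction in sister wells, and check that the fixation is locally approved for inactivation. Then I'd process each pair together, keeping section thickness and calibrated magnification constant.

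On coded grids, I'd sample systematically from a random start, aiming for roughly 10 to 15 infected cells and at least 100 vesicles per condition per infection, avoiding adjacent sections. I'd measure clearly bounded vesicles within the ER, averaging two perpendicular outer diameters and excluding the smaller, dense virions. I'd also record shape and number per cytoplasmic area.

I'd average by cell, then by infection, and report the paired difference with its 95% confidence interval, using n = 3. I'd read a consistent shift as a real change in vesicle size, confirming ATL2 specificity with a second shRNA or rescue. A narrow interval around zero would argue against a substantial change, while a wide one would be inconclusive.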